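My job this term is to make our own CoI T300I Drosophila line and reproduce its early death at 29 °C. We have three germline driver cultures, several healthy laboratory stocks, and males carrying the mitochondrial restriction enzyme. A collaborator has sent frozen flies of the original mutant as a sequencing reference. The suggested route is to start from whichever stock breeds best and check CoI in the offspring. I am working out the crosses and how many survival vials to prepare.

Survival in these flies depends on two mitochondrial sites together. T300I kills at 29 °C when CoIII residue 109 is leucine, whereas proline leaves the flies essentially normal. Most stocks have proline, including the w1118 tested, and neither residue harms a donor. Picking the best breeder would probably give me a healthy mutant with a perfectly correct CoI read.

My most important decision is therefore the mother. I will sequence the whole mitochondrial coding region from the frozen flies and from our own cultures, whatever their labels say. The original donor was a driver, so all three drivers go in. I want the closest match with homoplasmic leucine, and if we have none I will request the original lineage.

If a driver qualifies, I will cross its females to the enzyme males. Every later cross must also run through the females, because males cannot restore the leucine.

In recovered lines I will confirm homoplasmy at both sites. I will retain the donor, or a silent mutant from the same selection, as a control and backcross everything to one nuclear background.

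The vial count can wait for a pilot. If adults last beyond five days, I will check CoIII first. A proline line becomes my suppressed comparison while I remake the mutant.

If unexplained rescue follows the mothers after backcrossing, I can combine mutant and suppressing genomes by cytoplasmic transfer and select recombinants with a germline enzyme that cuts each at a different position. That takes thousands of females, as only about 1–10% may yield recombinants. Among those retaining T300I, I would find the segment shared by rescued lines and narrow it with a nearer cut. I would selectively cut residual wild-type genomes to exclude their contribution, then remake T300I in a stock naturally carrying the candidate.

Only this one pair is established here, so for other alleles I would match the haplotype without assuming that residue 109 matters.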